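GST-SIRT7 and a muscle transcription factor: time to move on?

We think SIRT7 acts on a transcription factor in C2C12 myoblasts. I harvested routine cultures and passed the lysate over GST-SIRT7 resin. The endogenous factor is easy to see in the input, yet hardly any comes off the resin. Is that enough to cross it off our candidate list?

Best answer: Keep it for now. The myoblasts' own sirtuins may have deacylated the factor, leaving protein that blots normally but binds SIRT7 poorly. Culture the cells with 10 mM nicotinamide for 24 hours before lysis so that the acylated form can build up, checking that they stay healthy. Putting it only in the lysis buffer comes too late. Repeat the pull-down beside vehicle-treated cultures, without added NAD⁺, and compare each eluate with its own input. Evidence for this remedy is limited, so let that comparison guide you. Stronger capture would suggest a substrate relationship without proving it.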